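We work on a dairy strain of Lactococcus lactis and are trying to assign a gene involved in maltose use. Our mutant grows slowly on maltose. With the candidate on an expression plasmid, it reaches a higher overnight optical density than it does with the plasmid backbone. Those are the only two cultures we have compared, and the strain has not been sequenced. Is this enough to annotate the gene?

First establish that the backbone is harmless. Dairy lactococci often carry prophages, and a vector that promotes lysis can make an insert look beneficial if cloning disrupts the responsible region. This happens with pBAD30 and ϕ80 in E. coli GR536. The evidence is limited to that pairing and the mechanism is unknown, so your strain needs its own check.

1. Grow the mutant with no plasmid, backbone, candidate, and inactivated candidate, on both maltose and glucose.
2. Record OD600 roughly ten times an hour and examine early growth on a linear scale. Overnight regrowth can erase a collapse. Lysis on glucose too would argue against sugar starvation.
3. Centrifuge samples near any stall, spot tenfold supernatant dilutions on a sensitive lactococcal strain, and count viable cells. A lack of plaques may only mean an unsuitable indicator, so sequence the strain if lysis appears.

Keep the backbone as your control if it passes. Otherwise, use the inactivated candidate once it matches plasmid-free growth. A maltose-specific advantage over that validated control would support your annotation.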